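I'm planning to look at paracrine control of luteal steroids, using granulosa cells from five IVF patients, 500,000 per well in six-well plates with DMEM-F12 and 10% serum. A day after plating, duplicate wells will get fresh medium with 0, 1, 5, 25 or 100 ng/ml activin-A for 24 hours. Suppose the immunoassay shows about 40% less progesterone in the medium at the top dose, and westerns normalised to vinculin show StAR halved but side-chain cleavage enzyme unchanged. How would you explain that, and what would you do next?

Let's put progesterone per well on the board as the number of cells, times output per cell, times the fraction we recover. Could activin simply be killing cells? We would need to lose roughly 40% within a day, which should be obvious under the microscope and in the protein yield. Activin is not generally toxic to granulosa cells at these doses in serum. Losing cells also wouldn't readily halve StAR relative to vinculin while sparing side-chain cleavage enzyme, so death is a poor explanation.

Now let's go through what else touches the cells. Serum supplies lipoprotein cholesterol, a little steroid and some activin-binding protein, while the plastic takes up some progesterone. These could shift the baseline or the apparent potency, but they are shared by all wells, as is the medium change. Only the activin's solvent and carrier track the dose. At a typical dilution of roughly a thousandfold, dilute acid or albumin is negligible in buffered medium with 10% serum, and we can match the vehicle anyway.

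That leaves output per cell. StAR delivers cholesterol to the inner mitochondrial membrane, which is the rate-limiting step, and its active form is short-lived. Halving it can therefore cut progesterone by about 40% with the cleavage enzyme unchanged.

So the likeliest explanation is that activin-A suppresses progesterone synthesis by lowering StAR, probably through ALK4 and SMAD2/3. Next we would measure StAR mRNA over time and phospho-SMAD2/3 at 30 to 60 minutes, then block the response with SB431542 or follistatin and use ALK4 knockdown to identify the receptor. The most telling experiment is to supply 22R-hydroxycholesterol, which bypasses StAR. If that closes the gap between treated and untreated wells, cholesterol delivery is the bottleneck. If it doesn't, we feed pregnenolone to test for an additional effect on 3β-hydroxysteroid dehydrogenase.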